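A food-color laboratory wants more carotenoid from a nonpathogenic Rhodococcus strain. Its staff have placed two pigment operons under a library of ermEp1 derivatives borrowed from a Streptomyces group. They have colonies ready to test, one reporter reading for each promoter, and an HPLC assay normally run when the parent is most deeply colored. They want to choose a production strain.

**1. Is the parent's harvest time a fair basis for comparison?**

It may not be. In Streptomyces, these nominally constitutive promoters can postpone production by about half a day and extend it by days. That evidence is slight and does not establish a delay in Rhodococcus, so the staff should allow for one and measure it.

**2. What should they measure?**

After a late screen, they should track pigments and dry biomass in triplicate cultures of candidates and parent. They should sample every 12 h for at least 96 h, more densely around the expected start, and continue to each strain's plateau to set its harvest. The last negative and first positive samples bracket onset. Parallel reporter readings, minus promoterless background and divided by dry biomass, reveal promoter timing, which RNA measurements can confirm.

**3. Should the strongest promoters win?**

They should win only if they give the most desired pigment. Strength, timing and balance between operons are separate properties, and an unequal pair may yield more. Single replacements show what each change contributes.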